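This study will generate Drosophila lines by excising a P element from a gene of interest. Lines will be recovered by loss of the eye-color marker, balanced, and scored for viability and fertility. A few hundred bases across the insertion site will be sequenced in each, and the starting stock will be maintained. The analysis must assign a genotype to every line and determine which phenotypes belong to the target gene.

A clean insertion site will not establish precise excision or justify blaming an unrelated mutation, because an indel of a few bases can lie 1–2 kb away. For locally clean lines, we will amplify overlapping fragments covering the whole gene, its promoter and at least 2 kb on each side of the site. Every fragment will be sequenced alongside the parental chromosome, since gels miss such changes. New variants will be confirmed by independent PCR. The frequency and reach of these lesions are unknown, so we will widen the search if an unexplained phenotype maps here.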